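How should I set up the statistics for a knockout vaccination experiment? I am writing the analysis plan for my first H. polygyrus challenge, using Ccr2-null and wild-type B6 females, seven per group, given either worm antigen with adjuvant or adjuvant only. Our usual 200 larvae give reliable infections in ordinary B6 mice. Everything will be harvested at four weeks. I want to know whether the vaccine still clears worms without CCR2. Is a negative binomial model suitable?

The natural first choice is a count model with genotype, vaccination and their interaction, but you may have only three groups to put into it. Larvae mature in the gut wall and return to the lumen about 7–9 days after dosing. At your dose, unvaccinated CCR2 knockouts can die or need culling at that point with intestinal bleeding, whereas vaccinated knockouts can survive and expel their worms.

The most useful change is to **name vaccinated knockout versus vaccinated wild type as your primary comparison now**. Report the difference in burden with a confidence interval, and use adjuvant-only wild types to show that the larvae were infective. Then work through the following.

1. Challenge a few unvaccinated knockouts ahead of the main run. The risk is not well quantified and may vary with colony, microbiota and dose.
2. Have humane endpoints agreed beforehand. From day 6 to day 10, look closely for weight loss, pallor, hunching and bloody faeces. Open any casualty to check for bleeding.
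3. If the pilot shows mortality, move that group's harvest to day 5 or 6, with matched comparators. This captures larval establishment and cell recruitment. It says nothing about expulsion, as vaccinated and control burdens are still similar at a week. Reducing the dose in all groups is another option, which needs piloting separately.
4. Express protection as 1 − (vaccinated mean / control mean), and state whenever you borrow the wild-type denominator. Keep the interaction only if all four groups come through largely intact.
5. Plot survival alongside the counts. Never code dead mice as having zero worms, and flag counts from sparse survivors as possibly biased.
6. Check that intestinal monocytes really are reduced and that live worms are not left in the wall.

If both vaccinated groups are almost worm-free, clearance does not require CCR2, although it might require other macrophages. Deaths in knockout controls would suggest a separate role in surviving infection, without establishing its mechanism.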